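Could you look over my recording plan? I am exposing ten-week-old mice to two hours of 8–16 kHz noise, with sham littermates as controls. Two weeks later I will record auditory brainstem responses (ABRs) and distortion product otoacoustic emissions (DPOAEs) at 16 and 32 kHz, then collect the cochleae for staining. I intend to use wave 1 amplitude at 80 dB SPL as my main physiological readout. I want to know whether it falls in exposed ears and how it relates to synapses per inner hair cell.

Data like yours arise when noise strips synapses from a limited stretch of a young cochlea, leaving fewer nerve fibers there to contribute to wave 1.

Recording at 80 dB SPL becomes a handicap when loss is broad, as in old mice or mice aged long after exposure. In those ears, 60 dB SPL predicts counts better. Your animals are young and only two weeks past exposure, so expect a focal lesion, for which lowering the level offers no such benefit. Go ahead at 80.

1. Measure DPOAE thresholds at both frequencies, so that you can recognize lingering outer hair cell damage.
2. Run your normal ABR threshold series up to 80 dB SPL, keeping body temperature and electrode placement consistent. Measure wave 1 at 80 without knowing the exposure group.
3. Count synapses per inner hair cell at the 16 and 32 kHz places. Compare exposed and sham mice at each frequency separately, because one place may lie outside the lesion.
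4. Fit synapses = b0 + b1 × amplitude + b2 × DPOAE threshold using your own animals, with frequencies matched. An equation borrowed from aging mice would overestimate the synapses surviving in the lesion.
5. Estimate root-mean-square error by repeated ten-fold cross-validation, keeping each mouse within one fold. Require a lower error than both an intercept-only model and a DPOAE-only model give.
6. Plot residuals against threshold, frequency and exposure group, looking especially for overestimates in the damaged region.

Individual predictions for focal loss can be off by four or five synapses, so let histology establish the size of the lesion. The growth slope across your whole level series, adjusted for DPOAE threshold, may trim that error slightly and needs no extra recording. There is no reason to lengthen the session with envelope following responses.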